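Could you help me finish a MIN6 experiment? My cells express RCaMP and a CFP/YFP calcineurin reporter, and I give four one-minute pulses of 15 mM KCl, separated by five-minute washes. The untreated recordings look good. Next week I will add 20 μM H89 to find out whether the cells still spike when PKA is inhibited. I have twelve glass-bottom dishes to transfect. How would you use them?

Keep six as planned, and transfect six with YC-Nano50 plus RCaMP. Leave the calcineurin reporter out of those, since its fluorescence would overlap with YC-Nano50's.

You need that second set because RCaMP can go flat under H89 while MIN6 cells keep spiking. Affinity is the likely reason: its Kd is around 1 μM, against 50 nM for YC-Nano50.

1. Divide each set between vehicle and H89. Add the drug before pulse one and restore it with every wash.
2. Give all dishes your four pulses, plus buffer-only exchanges.
3. Plot the background-subtracted yellow/cyan ratio and red intensity relative to baseline. Both Ca²⁺ indicators should register all four vehicle pulses.
4. Call spikes from YC-Nano50 in both conditions, accepting only reversible, pulse-locked rises larger than the buffer responses.

If YC-Nano50 alone responds, write that spikes persist, as measured in sister cells. If both are silent, check that YC-Nano50 has room to rise from rest before reporting no detectable spikes. These uncalibrated traces will not tell you how much spikes shrink, or whether H89 acts through PKA.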